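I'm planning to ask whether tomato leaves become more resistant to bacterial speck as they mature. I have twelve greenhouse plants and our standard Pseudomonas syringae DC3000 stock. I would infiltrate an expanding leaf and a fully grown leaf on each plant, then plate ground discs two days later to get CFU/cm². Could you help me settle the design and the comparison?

Each count arises from both the leaf's defenses and the strain's ability to grow despite them, so equal counts need not mean equal resistance. In Arabidopsis Col-0, wild-type DC3000 can reach similar levels at both leaf ages while a coronatine-deficient mutant grows more in young leaves. Labs differ on this result, and it isn't established for tomato, so make your first run a check.

Obtain an existing coronatine-deficient mutant and infiltrate it and its parent separately, at the same dose, into both leaf ages. Count at day zero and 48 hours, correcting delivery if starting counts differ. For each strain, subtract mean log₁₀ CFU/cm² in mature leaves from that in young leaves and calculate a confidence interval. Test the age × strain interaction, allowing for leaves sharing a plant.

If the mutant's gap is clearly larger, report both strains without assigning a mechanism. If both gaps are clear and similar, wild type suffices under those conditions. If neither appears, report no detectable difference with the intervals. If those are too wide to judge, repeat with both strains.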